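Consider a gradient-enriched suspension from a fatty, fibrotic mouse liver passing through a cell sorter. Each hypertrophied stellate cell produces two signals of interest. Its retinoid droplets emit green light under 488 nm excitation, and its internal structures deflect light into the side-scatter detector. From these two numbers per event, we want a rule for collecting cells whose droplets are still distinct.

The green detector sums a cell's emission, so discrete droplets and uniformly glowing cytoplasm both register as positive. Discrimination must therefore come from scatter. Droplets raise it, but the strongest scatterers mostly emerge opaque, without discrete droplets. Hence the rule needs a ceiling: keep the medium band. Logarithms compress high values, so plot scatter linearly, preferably at 561 nm to avoid 488-excited fluorescence. Since both cell types occur within that band, expect only about half to be intact. The boundary is empirical and thinly tested, so locate it by examining test-sorted cells microscopically.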